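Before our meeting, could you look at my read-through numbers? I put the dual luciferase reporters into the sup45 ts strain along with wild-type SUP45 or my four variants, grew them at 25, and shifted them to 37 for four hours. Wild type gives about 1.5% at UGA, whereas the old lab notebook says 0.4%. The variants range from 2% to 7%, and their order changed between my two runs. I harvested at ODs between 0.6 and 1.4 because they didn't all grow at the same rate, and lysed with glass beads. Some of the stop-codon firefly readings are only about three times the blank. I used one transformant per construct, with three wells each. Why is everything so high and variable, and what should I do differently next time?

My best bet is that weak firefly signal and uneven cultures explain much of this, so I wouldn't trust the ranking yet. At three times blank, background inflates the ratio and adds noise. Subtract readings from a no-reporter lysate, and use more concentrated extract or longer integration to reach at least ten times background. Try passive lysis buffer, since bead beating can heat samples unevenly.

Growth phase also affects read-through. Stagger the inocula so that everything shifts at about OD 0.2 and is harvested at 0.6 to 0.8. Your three wells only measure assay noise, so use four to six independent transformants per construct on three days, normalising each to its matched sense-codon control.

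The high wild-type value could also be real, because plasmid SUP45 may not fully complement at 37. Check whether the notebook used the same strain, temperature and stop-codon context.

To separate these, first plot your existing background-subtracted values against harvest OD. Then compare the ts strain carrying SUP45 or empty vector with its wild-type parent at both temperatures. If only the parent gives 0.4%, suspect incomplete rescue. If the parent is high too, check for [PSI+] by curing on 3 to 5 mM guanidine hydrochloride.

If the variants remain inseparable, shuffle them into a sup45 deletion, provided they support growth, and blot for Sup45 levels. Do this anyway for any that bind eRF3 weakly, since the inactivated ts protein may persist and outcompete them for it, inflating their read-through even at equal expression. That doesn't happen with every allele, so check by comparing read-through in both hosts at 37.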